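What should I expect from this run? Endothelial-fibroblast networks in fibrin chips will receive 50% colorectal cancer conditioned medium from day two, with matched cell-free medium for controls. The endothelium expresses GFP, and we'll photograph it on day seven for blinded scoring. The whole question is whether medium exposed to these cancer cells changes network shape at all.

You're pushing self-assembly hard, and a hard push often sacrifices the quality of what forms. In fluorine analysis, heating past the temperature that forms the measured molecule makes interference worse. Here the counterpart is distortion severe enough to make perfusion unreliable, which would spoil an experiment that delivered particles through the lumens.

That may well happen in your chips, but it can't reverse your answer. A network too deformed to perfuse has still changed shape, and GFP shows it without any tracer entering.

Go ahead at 50%. If your line behaves like the colorectal line already characterised, expect conspicuously widened, irregular vessels, and score them against the controls as planned.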